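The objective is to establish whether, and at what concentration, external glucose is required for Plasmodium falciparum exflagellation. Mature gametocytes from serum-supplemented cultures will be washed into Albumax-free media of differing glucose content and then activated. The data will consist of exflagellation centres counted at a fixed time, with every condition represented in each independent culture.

The primary comparison will use 0.1% human serum during both washing and activation. Serum-free samples are unsuitable because their exflagellation varies widely even when glucose is abundant. Standard 10% serum is also unsuitable, because its roughly 500 µM glucose exceeds the saturating level of about 300 µM. At 0.1%, serum should sustain a full response to added glucose while supplying only about 5 µM itself.

Since the evidence is limited to one strain, we will first titrate our serum from 10% through 0.1% to zero, with and without 2 g/L glucose, in at least three cultures. Counts will be expressed relative to a matched control with glucose and 10% serum. We will adjust the working level if it fails to give control-level counts reliably with glucose and none without.

With serum fixed, responses across 0 to 0.1 g/L glucose will be fitted to a four-parameter curve, whose midpoint is expected near 100 µM. Background will be estimated as serum fraction × serum glucose + culture glucose × rⁿ, for n washes each leaving a fraction r of old medium. It must fall well below the curve's rising portion.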